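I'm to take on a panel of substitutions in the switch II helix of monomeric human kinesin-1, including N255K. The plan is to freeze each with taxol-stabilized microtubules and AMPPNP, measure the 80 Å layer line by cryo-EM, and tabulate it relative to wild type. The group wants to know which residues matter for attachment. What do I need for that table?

I need more than line intensities, because a substitution could lower them by unsettling bound heads without removing any. N255K is my warning. Its line is weak, but its aligned sums resemble wild type, likely because the heads stay on in assorted orientations. That comparison is only pictorial, and I can't presume it holds for neighboring substitutions, so each gets its own check.

My main column will be density outside the microtubule wall. I'll leave out damaged microtubules, align the remaining segments, and sum the same number for every mutant, wild type and an undecorated control, keeping imaging conditions close.

Since mobility can wash out that density as well, another column will be co-sedimentation in the grid buffer with AMPPNP. I'll count a motor as binding in solution if it pellets with microtubules and remains in the supernatant by itself.

Low density with good pelleting will send me back to grid preparation. Wild-type-like density with a weak line will go down as decorated, with disorder to investigate. I'll list an attachment defect only when density and pelleting are both poor.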